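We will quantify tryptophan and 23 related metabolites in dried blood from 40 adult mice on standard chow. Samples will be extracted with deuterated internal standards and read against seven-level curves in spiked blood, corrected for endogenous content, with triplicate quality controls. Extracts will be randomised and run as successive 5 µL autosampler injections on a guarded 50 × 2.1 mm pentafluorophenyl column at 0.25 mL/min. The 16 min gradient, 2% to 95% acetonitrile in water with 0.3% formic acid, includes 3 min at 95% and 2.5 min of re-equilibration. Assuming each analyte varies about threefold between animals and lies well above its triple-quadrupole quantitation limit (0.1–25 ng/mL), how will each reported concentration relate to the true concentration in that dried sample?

Each reported concentration should match the true concentration in that dried sample within ordinary assay error, roughly 10–15%, with the triplicate quality controls giving the actual figure for each analyte. The deuterated standards compensate for extraction losses and ion suppression, and the blood-based curves, corrected for endogenous content, put samples and calibrators on the same scale. All analytes lie well above their quantitation limits, so noise will contribute little.

Because injections are successive, one extract could leave a trace in the next. For that to matter, a sample would have to follow one far more concentrated, and these differ by only about threefold. At a rough carryover of 0.1%, the highest sample would inflate the lowest by 0.3%, and even a poor 1% would add only 3%. The 3 min at 95% acetonitrile also flushes the column with about six column volumes on every run. We will therefore report the concentrations as measured, and read a threefold difference between samples as a real difference in their content.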